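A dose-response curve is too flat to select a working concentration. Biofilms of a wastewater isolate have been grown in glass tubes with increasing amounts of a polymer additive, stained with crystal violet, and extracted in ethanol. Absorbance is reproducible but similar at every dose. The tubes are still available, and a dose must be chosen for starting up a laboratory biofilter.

The usual response is to choose the lowest dose, but ethanol may leave different amounts of dye behind at different doses, flattening a real trend. Check this first. Drain every tube, including controls and clean-looking ones, and add 10% (v/v) acetic acid at the volume used for ethanol. Elute for one hour, then read at 570 nm against the acid. Compare both fractions across doses, converting them to dye masses with standards in each solvent before adding them. Choose from those totals, which may or may not remain flat.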